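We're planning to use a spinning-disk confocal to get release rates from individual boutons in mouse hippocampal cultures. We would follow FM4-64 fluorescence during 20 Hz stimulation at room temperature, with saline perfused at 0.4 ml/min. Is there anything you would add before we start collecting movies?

Add a clearance check, because confocal optics still see released dye that stays at the bouton. In such cultures, the scavenger Captisol speeds FM4-64 loss beyond what flow achieves, though the evidence is qualitative and labs disagree. Interleave FM4-64 (15 μM loading) and the more readily shed FM2-10 (100 μM, separate filters), each with and without 1 mM Captisol during washing and stimulation. Compare fractional loss rates. If all four coincide, saline suffices. If Captisol raises FM4-64 to FM2-10's rate while leaving that rate unchanged, include it in every movie.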